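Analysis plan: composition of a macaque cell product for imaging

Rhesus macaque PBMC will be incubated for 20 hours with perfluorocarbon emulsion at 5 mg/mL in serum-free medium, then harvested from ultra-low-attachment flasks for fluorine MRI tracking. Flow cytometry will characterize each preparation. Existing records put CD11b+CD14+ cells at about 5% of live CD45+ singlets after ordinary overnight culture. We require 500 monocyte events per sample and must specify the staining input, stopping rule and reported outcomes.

Planning assumption. In human PBMC, this labeling can leave the measured monocyte fraction at roughly a tenth of its unlabeled value, despite good viability and low-attachment plastic. A conventional two- to fourfold margin would be inadequate. The human evidence is limited and may not transfer to macaques, so it will serve only to size our pilot.

Baseline. Each animal will contribute an unlabeled culture, incubated and harvested identically. Multiplying its monocyte frequency by 0.06–0.12 gives the provisional labeled frequency, which is 0.3–0.6% for a 5% baseline.

Acquisition. Required live events will equal target count / (baseline fraction × 0.05). Here, 500 / (0.05 × 0.05) gives 200,000. Acquisition will stop on the monocyte count where possible.

Staining input. We will divide required events by viability and by retention through staining and gating. Assuming 0.85 and 0.50, each tube needs about 470,000 cells.

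Pilot. Paired cultures from several animals will undergo the full procedure, including transport. A value slightly below the lowest labeled-to-unlabeled frequency ratio will then replace the 0.05 planning factor.

Recovery outcomes. Absolute monocyte yield and percentage will be reported as a separate quality check, because viability and label uptake cannot reveal this loss. Harvested flasks will be inspected and rinsed with cold EDTA, and any released cells will be stained. The panel will include macaque-reactive CD64 and HLA-DR antibodies to identify monocytes independently of CD14.

Interpretation. Monocytes remaining on the plastic will indicate adherence, while preserved numbers with dim CD14 will indicate marker loss. Neither explanation is established, and the rinse is not a validated remedy. If cells are physically missing, we will state that those recovered may be unrepresentative, however many events were collected. The planning factor will not be applied to lymphocytes, total CD11b+ cells or CD11b+CD16+ cells.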